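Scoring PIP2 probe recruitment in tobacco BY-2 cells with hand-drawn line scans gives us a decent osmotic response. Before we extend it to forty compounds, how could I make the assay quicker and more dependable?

I'd replace the line scans with automated whole-cell measurements in glass-bottomed 96-well plates, using a membrane marker to define the outline.

1. Use a stable line with moderate probe expression, always three or four days after subculture. Add a red plasma membrane marker, or use about 2 µM FM4-64 and image within ten minutes, before much is internalised.
2. Settle cells on poly-L-lysine and image the same fields before and at your established response peak. Stagger additions to keep timing equal.
3. Segment with Cellpose or Fiji and calculate background-subtracted membrane/cytosol ratios, excluding vacuoles, nuclei and cross walls. Outline each time point afresh, because shrinkage can mimic recruitment. Validate against your existing line scans.
4. Put vehicle and osmotic controls on every plate, with DMSO matched at 0.1 to 0.5%. First run a controls-only plate, aiming for a Z′ around 0.5 or better.
5. Screen at one or two concentrations, say 10 and 50 µM, with 30 minutes of pretreatment. Use three scattered wells each and about 30 cells per well, repeat on three days, and average by well.
6. Confirm hits with dose responses, a viability stain, an autofluorescence check and a nonbinding probe or free GFP.

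If segmentation proves troublesome, measure the drop in cytosolic or nuclear fluorescence relative to a free red protein, which needs no precise membrane outline.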